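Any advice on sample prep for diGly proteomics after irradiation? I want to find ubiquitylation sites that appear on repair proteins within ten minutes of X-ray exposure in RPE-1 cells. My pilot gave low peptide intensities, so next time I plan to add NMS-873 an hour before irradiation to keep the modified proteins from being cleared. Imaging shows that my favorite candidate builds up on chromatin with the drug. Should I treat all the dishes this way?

Not yet. Inhibiting p97 beforehand can strongly suppress induced ubiquitylation, as MG132 can, probably because existing conjugates tie up free ubiquitin before you irradiate. That loss can outweigh trapping, so your candidate could accumulate on chromatin while carrying less ubiquitin.

Start with drug-free cells, harvested early into denaturing buffer. Labs report mixed results, so pilot vehicle against pretreatment, each with and without X-rays. Divide diGly intensities by the corresponding protein's abundance and normalize to unirradiated vehicle. If unrelated induced sites weaken together, suspect depletion and leave the drug out.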